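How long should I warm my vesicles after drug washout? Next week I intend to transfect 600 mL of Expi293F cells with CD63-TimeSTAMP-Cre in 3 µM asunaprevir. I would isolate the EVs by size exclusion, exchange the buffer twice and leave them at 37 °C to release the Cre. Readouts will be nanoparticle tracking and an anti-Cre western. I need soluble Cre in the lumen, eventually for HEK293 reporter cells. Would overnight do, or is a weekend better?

Make the batch without asunaprevir and drop the warming step. With your construct and cells, production in the drug leaves nearly all the Cre attached to CD63 after purification. Neither a night nor a weekend at 37 °C releases it, so you would spend 600 mL on tethered cargo. Nobody has established why cutting fails in the purified vesicles, and you should not count on more buffer exchanges to rescue it.

Drug-free production gives free Cre along with some intact fusion. That proportion is also fixed by the time you have isolated the EVs.

Here is how I would proceed:

1. If you have time to reclone, replace TimeSTAMP with the Synechocystis DnaB mini-intein carrying C1A and S155D. It loads more fusion and more free Cre, although it too cuts incompletely and makes no progress after isolation. If not, use your current plasmid.
2. Transfect the main culture, keeping asunaprevir out of the medium and every purification buffer.
3. Set up two small side flasks. One gets the TimeSTAMP construct with 3 µM asunaprevir, to mark the uncleaved band. The other gets unanchored Cre, which should be undetectable in the EVs.
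4. Start with a harvest at about 48 hours, then run your column and count particles.
5. Load equal particle numbers on the western, and judge the preparation by its free Cre band.
6. Digest aliquots with protease in the presence and absence of detergent. Luminal Cre is protected until the membrane is dissolved.

Treat the reporter experiment as a separate question, because delivery by TimeSTAMP EVs has not been established. Intein-loaded Cre EVs give no recombination in HEK293 reporters on their own, so with those, add about 50 µM chloroquine to aid endosomal escape and get a detectable signal. With TimeSTAMP EVs, run the assay, carry on if it is positive, and try chloroquine first if it is negative.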